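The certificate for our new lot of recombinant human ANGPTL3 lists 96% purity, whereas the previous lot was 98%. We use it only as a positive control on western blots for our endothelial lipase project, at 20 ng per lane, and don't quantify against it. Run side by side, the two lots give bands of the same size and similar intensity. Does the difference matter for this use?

No, the difference doesn't matter for this use. At 20 ng per lane, it amounts to about 0.4 ng of ANGPTL3, well within normal blot variation, and your side-by-side comparison already shows that the new lot works as a positive control. Note the lot change in your records and carry on at the same loading.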